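To measure unconscious motor learning, psychologists distort the visual feedback from people's reaches, then occasionally ask them to stop compensating deliberately. Whatever correction remains is counted as unconscious. Yet some deliberate aiming probably survives the instruction, so unconscious learning can appear to improve when it has not.

Yeast biologists meet something similar when they withhold methanol to keep an engineered gene silent. A strong producer may stain as darkly as ever, probably because a little protein still escapes, builds up on the test membrane and saturates detection. Both methods equate ordering something to stop with its being gone.

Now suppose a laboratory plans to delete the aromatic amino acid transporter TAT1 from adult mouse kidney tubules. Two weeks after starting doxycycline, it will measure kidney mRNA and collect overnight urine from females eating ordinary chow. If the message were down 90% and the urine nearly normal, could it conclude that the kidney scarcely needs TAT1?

Deletion, like the instruction or the withheld methanol, need not end the activity. Transporter already installed in long-lived tubule cells could keep working, as deliberate aiming seems to. And like a saturated stain, a kidney with capacity to spare can give a full response from a reduced input. An important transporter could look redundant.

For TAT1 this is a suspicion, but another renal transporter, LAT4, does outlive its mRNA by weeks. In the cortex, the kidney's outer layer, only about a third disappears by two weeks, and about nine-tenths by five weeks with a booster. The laboratory should immunoblot cortex separately at two, four and five weeks, seeking 90% loss. Meanwhile, it should plan a booster on days 28–30 and urine collection at five weeks, after a week on either 18% casein or an isocaloric 40% casein challenge.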